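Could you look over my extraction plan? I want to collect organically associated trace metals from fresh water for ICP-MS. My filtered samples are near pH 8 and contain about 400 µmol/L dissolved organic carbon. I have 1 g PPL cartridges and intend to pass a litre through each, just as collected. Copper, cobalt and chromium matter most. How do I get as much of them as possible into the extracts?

Make one change: bring the filtrate to a measured pH of 2 with trace-metal-grade HCl. At pH 8, most organic ligands are charged and escape the cartridge with their metals. Protonating them improves carbon retention about fourfold, which outweighs the dissociation that acid causes.

The metal yield ratio equals the carbon yield ratio multiplied by the fold change in extract metal per carbon. Copper per carbon roughly halves, so expect twice the copper. Expect about four times the cobalt and tens of times the chromium.

Condition each cartridge with methanol, then 0.01 M HCl. Load your litre slowly, rinse with two cartridge volumes of 0.01 M HCl, and dry under nitrogen. Elute with at least 5 mL methanol and weigh the eluate. Evaporate an aliquot completely, redissolve in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes.

These gains may vary among waters, so compare blank-corrected replicates of one sample at both pH values. Report metal extractable by PPL at pH 2, since native complexes may have changed.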